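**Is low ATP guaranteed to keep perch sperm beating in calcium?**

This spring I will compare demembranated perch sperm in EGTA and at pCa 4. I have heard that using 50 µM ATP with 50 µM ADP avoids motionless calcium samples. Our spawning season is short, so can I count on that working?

No, but start there. It works in demembranated zebrafish sperm, and whether it transfers to perch is unsettled. In zebrafish, higher ATP speeds beating in EGTA but restarts fewer cells, especially at pCa 4, where 150–200 µM can stop them altogether. Judging by EGTA alone misses that.

Split your first preparation between 50 and 200 µM ATP, each with 50 µM ADP, in both solutions. Expect more beating cells at 50 µM, and use that all season unless 200 µM reactivates about as many, or more, in both.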